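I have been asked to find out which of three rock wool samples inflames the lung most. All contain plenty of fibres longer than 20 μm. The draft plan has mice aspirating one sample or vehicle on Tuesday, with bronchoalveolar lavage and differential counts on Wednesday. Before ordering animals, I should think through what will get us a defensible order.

Lavage counts include only cells that wash out. Long fibres can congest and thicken the lung, possibly trapping granulocytes, so my worst sample could look mild. Evidence for this is thin, so I'll check directly. I'll add identically dosed mice to every group, fix their lungs unlavaged on Wednesday too, and score coded sections of every lobe for infiltrates, early granulomas and interstitial thickening. If scores and counts agree, I have my order. Severe lesions with modest counts leave that sample's position unresolved. I'll call a sample weakly inflammatory only if both are low.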